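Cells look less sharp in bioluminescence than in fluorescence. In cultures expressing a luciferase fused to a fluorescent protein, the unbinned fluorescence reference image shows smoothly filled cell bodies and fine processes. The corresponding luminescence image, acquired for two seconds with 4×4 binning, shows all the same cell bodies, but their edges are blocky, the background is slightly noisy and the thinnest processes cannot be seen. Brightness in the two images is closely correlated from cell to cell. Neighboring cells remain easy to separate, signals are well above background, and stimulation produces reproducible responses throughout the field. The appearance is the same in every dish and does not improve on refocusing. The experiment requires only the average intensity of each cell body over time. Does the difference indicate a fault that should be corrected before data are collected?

No, this is the expected difference between the two imaging modes, and you can go ahead and collect data.

Binning 4×4 makes each pixel four times wider, which produces the blocky edges and explains why refocusing does not help. Bioluminescence also yields far fewer photons than fluorescence, so the background looks noisier and thin processes fall below detection. What matters for your measurement is already in place: the cells are separable, well above background and reproducibly responsive, and their brightness tracks expression.

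Draw a region around each cell body, either on a summed luminescence image or on the fluorescence reference scaled to match, and check the alignment. Subtract a nearby cell-free background from each frame, then normalize each trace to its own baseline. Keep exposure, binning, gain and the delay after substrate addition the same across dishes, and include a vehicle recording to show any drift as substrate is consumed. Saving a fluorescence image before and after each run makes movement easy to spot.

If you want a sharper picture for a figure, use the fluorescence image or take a separate luminescence exposure of 30 seconds or so with less binning. For the time series, keep your current settings, since finer pixels would cost signal per pixel without improving the cell body averages.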